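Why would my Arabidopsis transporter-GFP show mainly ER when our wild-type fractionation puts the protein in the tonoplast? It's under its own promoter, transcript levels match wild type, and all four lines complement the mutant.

Most likely the GFP slows folding or ER exit, while enough transporter reaches the tonoplast to complement. Rescue can require very little protein, and normal transcript levels say nothing about trafficking. A terminal tag can also mask a sorting signal, such as a dileucine motif.

The next possibility is that the tonoplast pool is invisible. GFP facing the vacuolar lumen is quenched and degraded, leaving mainly newly made ER protein fluorescent. Check the predicted topology, then image seedlings after 24 to 48 hours in darkness or several hours in 1 µM concanamycin A. A new tonoplast signal would support this.

Your fractionation could also mislead, since ER and tonoplast overlap on gradients. The most informative test is to run wild type and a tagged line on sucrose gradients with magnesium or EDTA, probing for the transporter, GFP, BiP and V-PPase. Rough ER shifts to lighter fractions with EDTA, whereas tonoplast barely moves. If only the fusion shifts, the tag causes retention. If native protein shifts too, the ER pool is real. Native-sized transporter in the complemented null suggests tag cleavage.

For retention or quenching, move monomeric GFP to a cytosolic end or loop away from sorting motifs, or fall back on immunolocalization of native or HA-tagged protein. When imaging, look beside the nucleus: ER encircles it, while tonoplast passes only along its vacuolar side.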